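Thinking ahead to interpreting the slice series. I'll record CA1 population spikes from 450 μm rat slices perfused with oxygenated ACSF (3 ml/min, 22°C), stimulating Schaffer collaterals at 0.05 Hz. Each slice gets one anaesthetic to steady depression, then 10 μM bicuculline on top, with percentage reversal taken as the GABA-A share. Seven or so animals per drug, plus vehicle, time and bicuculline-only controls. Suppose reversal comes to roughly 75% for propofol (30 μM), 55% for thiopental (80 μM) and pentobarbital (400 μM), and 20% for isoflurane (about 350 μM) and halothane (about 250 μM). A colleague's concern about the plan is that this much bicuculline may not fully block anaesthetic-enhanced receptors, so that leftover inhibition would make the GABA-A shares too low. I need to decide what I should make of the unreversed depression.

The obvious reading is that GABA-A receptors account for most of propofol's depression, about half of the barbiturates' and little of the volatiles'. The remainder would reflect other actions, such as reduced glutamate transmission or lower excitability.

Incomplete block could undo this if enough inhibition survived to explain the large remainders. Bicuculline is competitive, and anaesthetics raise the apparent affinity for GABA, so some escape is possible. However, 10 μM is roughly ten times its dissociation constant and ordinarily removes about 90% or more of the synaptic current. The synaptic GABA pulse is too brief to displace much bound antagonist, and anaesthetics act largely by prolonging currents through the receptors that do open. Direct gating by propofol or barbiturates is also reduced by bicuculline, though less completely.

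The series itself gives a sense of scale. Propofol strongly enhances these receptors, yet 75% of its depression reverses, so escape accounts for at most a quarter of its effect. To explain the 80% remainder with isoflurane or halothane, those drugs would have to overcome bicuculline far better than propofol does, although they are more modest enhancers at these concentrations. Pentobarbital at 400 μM is the best candidate for some escape through direct gating, but at that level it also inhibits AMPA receptors and calcium channels, so a substantial remainder is expected anyway. Any error from removing normal inhibition pushes the other way, and the bicuculline-only slices measure that.

The straightforward reading holds, and I will keep 10 μM bicuculline. I will treat the unreversed depression as mainly independent of GABA-A receptors: roughly 25% for propofol, 45% for the barbiturates and 80% for the volatiles. These are approximate shares, since spike amplitude is nonlinear, but residual inhibition is unlikely to change the ranking or the conclusion.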